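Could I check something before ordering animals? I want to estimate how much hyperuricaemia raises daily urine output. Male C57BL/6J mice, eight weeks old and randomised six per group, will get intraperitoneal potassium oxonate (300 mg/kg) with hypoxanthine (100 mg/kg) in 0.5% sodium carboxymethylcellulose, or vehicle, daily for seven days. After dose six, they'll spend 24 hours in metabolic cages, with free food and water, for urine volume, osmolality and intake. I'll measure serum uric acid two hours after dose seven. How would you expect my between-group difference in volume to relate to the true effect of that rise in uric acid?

Your comparison measures the effect of the whole treatment, so I'd first ask whether the compounds could move water independently of urate. For a 25 g mouse, the oxonate supplies about 40 µmol of potassium, against roughly 1,000 µmol a day from chow. Including oxonate itself and about 18 µmol of hypoxanthine, the added solute is around 0.1 mOsm, against a daily excretion of roughly 3–4 mOsm. That could add a few percent to volume, far short of convincing polyuria. A separate renal action of either compound isn't excluded, but I see no particular reason to expect it to dominate. Any tubular injury from urate deposition would be a consequence of the urate load, although it would limit extrapolation to milder hyperuricaemia.

Collection is the other consideration. Mice pass only about 1–2 mL daily, and some dries on the funnel or evaporates from the tube. A fixed loss cancels in your difference, although it inflates the fold change, while a proportional loss shrinks the difference. Losing a fifth, for example, would turn a true 1 mL increase into 0.8 mL. That affects the size of the estimate but shouldn't create or reverse an effect. Putting mineral oil in the tubes and checking recovery by dripping known volumes through the funnel will keep this manageable.

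I'd expect your difference to be a reasonable estimate of the urate effect, in the right direction and probably a little low in absolute millilitres, so I'd go ahead and order. Acclimatise the mice to the cages beforehand. Higher volume with lower osmolality, greater drinking and similar total solute excretion would support a water diuresis. Report it as the effect of this regimen's hyperuricaemia, since your two-hour serum value will be near the peak and will overstate the average exposure during collection.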